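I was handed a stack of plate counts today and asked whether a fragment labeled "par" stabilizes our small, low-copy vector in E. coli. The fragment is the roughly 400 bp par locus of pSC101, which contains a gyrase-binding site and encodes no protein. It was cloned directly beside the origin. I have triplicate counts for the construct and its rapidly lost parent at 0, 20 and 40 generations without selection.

These counts arise as dividing cells occasionally produce plasmid-free daughters, whose descendants accumulate. With a type IA cassette, ParB spreading could add to that loss by silencing backbone genes, and I would want flanking lac operators plus lacIq on the plasmid. But this fragment makes no protein, so it supplies nothing that spreads. The direct clone is a fair test. I will divide plasmid-bearing colonies by all colonies on the nonselective plates, compare construct with parent at each time, and read consistently higher retention as stabilization.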